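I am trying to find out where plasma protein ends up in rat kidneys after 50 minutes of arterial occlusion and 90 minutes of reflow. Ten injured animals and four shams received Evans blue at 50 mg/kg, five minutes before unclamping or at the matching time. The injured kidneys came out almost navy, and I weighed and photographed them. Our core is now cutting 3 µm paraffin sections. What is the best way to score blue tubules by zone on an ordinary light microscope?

Ask the core for albumin immunohistochemistry and score that. Even a navy kidney can yield colorless tubules in sections this thin, with or without counterstain, so counting blue could miss widespread leak. The evidence is sparse, but adjacent stained and unstained slides will let you check it.

Retrieve antigen and quench endogenous peroxidase. Start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Then use peroxidase-linked secondary at 1:400 for 50 minutes, diaminobenzidine for five and hematoxylin for one. Tune the conditions until shams show only light staining in vessels and small tubular droplets. Because trapped blood can turn brown by itself, run no-primary and chromogen-only slides from injured animals.

For cortex, corticomedullary boundary and medulla, report the percentage of tubules with brown lumens or diffuse cytoplasmic staining, leaving out vessels and droplets. The scores should agree with your photographs and with kidney weight relative to body weight.

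Use the unstained slides to follow reflow. Blue red cells arrived after unclamping, whereas uncolored ones were already there.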